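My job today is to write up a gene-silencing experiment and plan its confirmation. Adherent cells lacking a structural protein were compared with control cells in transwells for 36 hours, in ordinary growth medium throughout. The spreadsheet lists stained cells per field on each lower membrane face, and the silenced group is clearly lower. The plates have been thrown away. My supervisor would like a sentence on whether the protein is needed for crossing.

Before I write "needed," I should ask where else the cells could be. Losing a structural protein might loosen their grip, and this was a long run with serum above the membrane. They could have crossed normally, fallen, and gone out with the plates. For now, my sentence is that fewer silenced cells remained on the underside.

The confirmation has to include the lower well. I'll take the inserts out carefully and count them as before. I'll centrifuge the medium underneath for a viable count, then fix the floor in 70% ethanol, rinse it lightly twice with PBS, and score eight or so random fields at 100×.

I can't simply add field averages, because the floor is much larger than the membrane. Each average gets multiplied by its own surface area and divided by the field area. Then I'll sum underside, floor, and floating cells.

Equal sums would point toward poorer anchoring. A smaller sum after silencing would support reduced crossing, once I've excluded slower division and poorer survival.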